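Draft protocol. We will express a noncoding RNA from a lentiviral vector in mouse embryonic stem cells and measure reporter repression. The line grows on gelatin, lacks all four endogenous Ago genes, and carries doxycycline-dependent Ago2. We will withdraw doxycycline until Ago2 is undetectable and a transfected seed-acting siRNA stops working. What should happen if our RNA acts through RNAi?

Comments. Removing one protein can mislead when a relative is available to do its job. Expressed shRNAs can stay active after Ago2 loss has disabled a transfected siRNA, probably through other Argonautes. Labs differ on this, so cells with those proteins need checking with an expressed control.

Your line, however, has no Ago1, Ago3 or Ago4 to accept a guide, however it is delivered. Repression through RNAi should disappear along with Ago2, so proceed as drafted.

1. Withdraw doxycycline from half the cultures.
2. Confirm that Ago2 and siRNA activity are gone.
3. Measure repression against empty vector in each condition.
4. Count undiminished repression as evidence against RNAi.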